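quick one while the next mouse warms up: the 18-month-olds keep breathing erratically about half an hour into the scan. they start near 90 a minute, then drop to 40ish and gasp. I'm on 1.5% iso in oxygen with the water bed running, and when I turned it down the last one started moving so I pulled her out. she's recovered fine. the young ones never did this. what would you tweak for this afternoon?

They're most likely getting too deep, as old mice need less iso and the effect builds over time. I'd taper earlier and more gently. Once she's positioned, drop by 0.1% every five minutes or so towards 1.1 to 1.2%, aiming for 80 to 100 breaths a minute. Trim when she drifts below 70, and go back up 0.1 to 0.2% if she climbs past 110 to 120, which often comes before movement. Keep induction brief, too.

Cooling is the other main suspect, since it deepens anaesthesia and can happen even with the bed running. Use a rectal probe and hold 36.5 to 37.5 °C. If temperature falls along with breathing, add a cover or warm air. If it's steady, dose is the likelier cause.

Older, heavier mice also get squashed more easily, so keep the neck straight and the chest tape loose, especially if breaths look laboured at a light dose. If you can blend in air, 30 to 50% oxygen helps limit lung collapse.

If she gasps or stays below about 50 despite a reduction, get her out and onto warmth and oxygen. Should there be no steady level between moving and gasping, keep today's scans to about 25 minutes with the key sequence first, and ask your vet about adding a sedative for future sessions.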